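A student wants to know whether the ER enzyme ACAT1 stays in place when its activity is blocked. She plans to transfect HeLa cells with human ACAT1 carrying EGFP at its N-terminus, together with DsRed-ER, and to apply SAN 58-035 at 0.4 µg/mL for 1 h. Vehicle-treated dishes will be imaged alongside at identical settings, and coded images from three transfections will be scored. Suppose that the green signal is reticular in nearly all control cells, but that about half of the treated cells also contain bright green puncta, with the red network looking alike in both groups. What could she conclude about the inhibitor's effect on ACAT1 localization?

If her result were to mislead, the likeliest culprit would be something the vehicle dishes cannot reveal, namely a tag effect that appears only with drug. EGFP dimerizes weakly, and concentrating it on an overexpressed, oligomeric membrane protein can zip ER membranes into bright stacks or whorls.

To explain her result, though, the tag would have to be nearly harmless in controls and then produce puncta in half the cells within an hour, too soon for much change in expression. The drug would still have to alter the enzyme or its membrane to trigger that. Substantial whorls would also tend to show up in the red channel. The tag might enhance clustering, but it is unlikely to be the main cause.

I also considered whether the ER itself might fragment or collapse, carrying ACAT1 along. That would have to be extensive to produce conspicuous puncta, and the similar DsRed-ER networks argue directly against it.

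She can conclude that SAN 58-035 shifts some of the tagged ACAT1 from a reticular distribution into puncta within an hour in about half of the cells, without gross ER reorganization. The images don't establish whether the puncta are ER subdomains or separate vesicles, so she should call this redistribution without claiming ER exit. A chemically unrelated inhibitor would help tie it to loss of activity, and staining endogenous ACAT1 would extend it to the native enzyme.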